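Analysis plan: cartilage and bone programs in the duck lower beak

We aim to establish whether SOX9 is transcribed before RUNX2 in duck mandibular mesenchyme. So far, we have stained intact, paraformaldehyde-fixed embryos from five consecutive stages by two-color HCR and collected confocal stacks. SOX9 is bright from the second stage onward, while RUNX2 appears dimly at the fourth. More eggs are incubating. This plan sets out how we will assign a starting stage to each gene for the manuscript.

Both starting stages will be assigned from HCR on fresh-frozen sections of the mandible. Fixed whole mounts can miss faint early expression in dense facial tissue. This delays the dimmer gene most, so SOX9 could appear to lead even if both start together. Adding probe or finding RUNX2 elsewhere in the embryo would not show that it was detectable in the mandible.

**Preparation**

1. Collect new embryos, including every stage that previously looked negative. Dissect rapidly in cold, RNase-free PBS and stage by morphology.
2. Freeze unfixed heads in OCT on dry ice immediately, and keep them at −80°C.
3. Collect serial 12–20 µm sections across the entire mandible on charged slides, so that no small domain is skipped.
4. Fix the slides for about 15 minutes in cold 4% paraformaldehyde.
5. Give them five minutes each in 50%, 70%, 100% and fresh 100% ethanol, then rinse in PBS. Begin without protease.
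6. Prehybridize at 37°C for 10–30 minutes, hybridize both probe sets at 4–16 nM, and complete the standard washes and amplification. Select the concentration by signal over background in the youngest positive mandible.
7. Image at constant confocal settings, with RUNX2 in a channel with little autofluorescence.

**Decision rules**

A positive call requires signal above no-probe controls in adjacent sections and several embryos. We will sample progressively younger stages until the sections are negative. If our youngest sample is positive, onset will be given as at or before that stage. If the genes first appear together, their order will be reported as unresolved. Every date will name the preparation used.

**Uncertainty**

Support for this choice is qualitative and comes from one gene in mouse jaw. We will check for a delay in duck by comparing stage-matched preparations. The existing stacks will still serve to illustrate three-dimensional anatomy.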